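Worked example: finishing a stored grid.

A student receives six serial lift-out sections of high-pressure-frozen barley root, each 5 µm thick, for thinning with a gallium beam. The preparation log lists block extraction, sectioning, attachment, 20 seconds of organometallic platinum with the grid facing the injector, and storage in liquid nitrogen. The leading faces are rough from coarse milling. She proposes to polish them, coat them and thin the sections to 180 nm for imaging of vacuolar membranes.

Her proposal is sound. Polishing followed by coating falls short when the beam enters through a bare section top, whose irregularities probably become grooves in the face and later curtains in the lamella. That is the situation when platinum was applied only to the parent block. Here the log places deposition after sectioning and attachment, so the tops are already protected and she can proceed directly.

She positions the grid perpendicular to the ion beam and polishes each face with a cleaning cross-section at 30 kV and 1 nA, using a depth setting of about 4 µm. After the routine look at the faces, she returns to about 10° and coats them for approximately a minute. She then thins at progressively lower currents, finishing at 50 pA with an overtilt of 0.4–0.8°.

Laboratories differ in how well this preparation works for them, and its support is only qualitative. Anyone following it should examine the first lamella in the cryo-TEM, looking for an intact platinum band ahead of evenly thinned tissue.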